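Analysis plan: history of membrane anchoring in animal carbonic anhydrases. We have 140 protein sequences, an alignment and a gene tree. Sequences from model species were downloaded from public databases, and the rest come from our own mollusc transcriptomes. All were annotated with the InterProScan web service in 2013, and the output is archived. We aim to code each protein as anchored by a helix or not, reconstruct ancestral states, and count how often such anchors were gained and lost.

Character states will be recalculated before any reconstruction. Around 2013, the web service could silently omit transmembrane predictions for exact UniProt matches, reportedly for licensing reasons. Novel sequences escaped this, so our archive could suggest false gains in molluscs and false losses in model species.

1. Recode every archived negative that might match UniProt as undetermined, regardless of download source. Retain the domain assignments.
2. Run TMHMM and SignalP directly on all 140 original sequences. These runs will supply the character matrix.
3. Compare termini with homologs and transcripts, since truncation can also remove an anchor.
4. Score a C-terminal helix beyond the catalytic domain as support for anchoring. Assess N-terminal helices as possible signal peptides.
5. Score absence only when the predictor ran on a complete sequence and found no anchoring helix. Enter unresolved proteins as missing data.
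6. Reconstruct ancestral states from the revised matrix.

The omission has no measured failure rate. We will compare old and new calls to learn whether our archive was affected.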